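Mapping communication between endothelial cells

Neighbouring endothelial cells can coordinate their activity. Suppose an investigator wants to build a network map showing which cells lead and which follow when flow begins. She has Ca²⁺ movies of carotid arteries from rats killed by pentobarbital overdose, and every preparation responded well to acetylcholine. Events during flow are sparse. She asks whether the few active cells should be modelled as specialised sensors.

The map is meaningful only if that sparseness is physiological. Pentobarbital supplied as Pentoject can silence nearly all flow signalling despite washing, while sparing acetylcholine responses. The apparent sensors could simply be cells that escaped suppression. Euthatal lacks this effect, so identify the brand.

Because the evidence is narrow, check directly before modelling. Compare a few rats given that product with a few killed by CO₂, applying 2–2.5 dyn/cm² without agonist. If nearly all cells respond after CO₂ but few after the drug, build the network from new recordings using CO₂.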